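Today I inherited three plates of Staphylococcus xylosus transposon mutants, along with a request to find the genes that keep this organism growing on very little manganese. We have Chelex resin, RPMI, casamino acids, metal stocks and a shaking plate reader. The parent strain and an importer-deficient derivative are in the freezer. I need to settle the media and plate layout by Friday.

My first thought is to strip the metals and return everything except manganese. That would suit a search for genes needed while iron is plentiful, but my question is broader. Many enzymes can use either metal, and as little as 1 µM iron can restore a sensitive mutant's growth. I would score it as normal and never look again. The key decision is therefore to leave out manganese, iron and zinc together.

1. I will Chelex-treat RPMI with 1% casamino acids and add only 1 mM MgCl₂ and 100 µM CaCl₂.
2. I will preculture overnight in that base to limit metal carryover, then dilute 1:100.
3. My five conditions will be base, 1 µM manganese, 1 µM iron, 1 µM zinc, and all three together. If space is tight, I can begin with the first two and give hits the full panel.
4. I will pilot with wild type and a known sensitive mutant, if I can get one. Should wild type barely grow, I will titrate in the smallest workable supplement and check that the mutant's defect survives.
5. Before the plateau, I will divide blank-corrected mutant OD by wild-type OD in each condition. I want ratios below one in the base that approach one with manganese. Rescue by iron will not disqualify them.
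6. A defect in this base could involve several metals, so I will move each hit into the importer-deficient strain and compare it with that parent. A worsened defect supports manganese specificity.
7. I will measure cellular manganese and a starvation reporter. Unchanged content with a stronger signal would suggest increased demand.
8. I will retest on different carbon sources and under oxidative stress, which can alter or even reverse a phenotype.

Iron masking rests on a single gene in one species, and cofactor substitution is an untested explanation. My iron column will be the local check.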